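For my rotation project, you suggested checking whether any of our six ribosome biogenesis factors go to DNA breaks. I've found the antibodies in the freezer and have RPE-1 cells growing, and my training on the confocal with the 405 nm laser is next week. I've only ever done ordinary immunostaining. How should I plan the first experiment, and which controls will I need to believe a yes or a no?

Use the first session to establish damage conditions. Grow cells on gridded glass-bottom dishes with 10 µM BrdU for 24 hours, then find the lowest 405 nm power giving crisp γH2AX stripes.

Next, co-stain each candidate with γH2AX, using different host species. Fix at 5 and 30 minutes, targeting about 30 cells each, and compare stripes with neighbouring nucleoplasm, excluding nucleoli. Bright nucleoli can hide stripes, so also try inhibiting RNA polymerase I with 40 nM actinomycin D for an hour before irradiation. Check that this alone releases each factor without raising γH2AX. High doses block polymerase II and can impair recruitment.

To believe a yes, you need unirradiated cells, a γH2AX-only stain for bleed-through, signal loss after siRNA, and three repeats. For a no, XRCC1 or 53BP1 must recruit, and your antibody should show its expected, usually nucleolar, pattern in untreated cells. Before dropping a candidate, try two minutes of cold 0.2% Triton before fixation, or a GFP fusion imaged live.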